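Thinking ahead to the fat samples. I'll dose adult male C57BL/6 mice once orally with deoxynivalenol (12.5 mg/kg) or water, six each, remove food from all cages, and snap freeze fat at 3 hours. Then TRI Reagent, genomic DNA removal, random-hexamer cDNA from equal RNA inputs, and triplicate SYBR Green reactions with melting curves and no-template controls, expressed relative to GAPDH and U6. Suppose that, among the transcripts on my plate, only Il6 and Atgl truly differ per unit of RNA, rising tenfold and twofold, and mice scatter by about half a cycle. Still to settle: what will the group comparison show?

Your readout is the cycle at which each product crosses threshold relative to the references, so a change in those references would look like a change in everything else. To erase the Atgl result, they would have to rise about twofold, and to erase Il6, tenfold. On your supposition, GAPDH and U6 do not change per unit of RNA, and a three-hour exposure with both groups fasted gives little reason to doubt that. Equal RNA inputs also let you check directly, because their raw Ct values should match between groups.

SYBR Green also responds to primer dimers and genomic products, which matters most for Il6 because it is scarce in control fat. Background equal to the true control signal would compress tenfold to about 5.5-fold, still an obvious rise. DNA removal should leave much less than that, and the melting curves and no-template wells will expose dimers. A few reactions without reverse transcriptase would confirm the removal, which no-template wells cannot do.

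With no true effect, each group difference would sit near zero with a standard error of about 0.3 cycle, taking your half cycle as the standard deviation of normalised values in six mice per group. Near-perfect amplification puts a tenfold rise at 3.3 cycles and a twofold rise at one cycle, roughly eleven and three and a half standard errors respectively.

Expect Il6 to be unmistakably up by about tenfold and Atgl to be up by about twofold, with most runs giving roughly 1.4 to 3-fold for the latter. Atgl should reach significance roughly 85 to 90% of the time in a single test, and less often after correction across a large plate. The other transcripts should stay near onefold, apart from an occasional chance deviation, and GAPDH and U6 should give the same picture.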